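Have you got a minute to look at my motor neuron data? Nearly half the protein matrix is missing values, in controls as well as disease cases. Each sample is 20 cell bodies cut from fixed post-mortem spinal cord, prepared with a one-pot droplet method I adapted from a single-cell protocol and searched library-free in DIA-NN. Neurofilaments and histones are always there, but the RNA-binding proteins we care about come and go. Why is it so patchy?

Most likely your RNA-binding proteins are sitting at the detection limit. Twenty sectioned cell bodies are only slices of cells, and fixation reduces recovery further, so abundant proteins always appear while weaker ones drop in and out. Equally patchy controls point towards a technical cause. Plot each protein's missingness against its average intensity. If the gaps concentrate at the low end, the surest fix is to pool 50 to 100 cell bodies, matching samples by total area.

Next I'd suspect extraction, since single-cell protocols often omit crosslink reversal. Try 95 °C for 60 to 90 minutes in 100 mM TEAB with 0.05% DDM, then digest overnight with about 5 ng each of Lys-C and trypsin. Use sealed low-bind wells if the droplets shrink. If yours are microlitre drops hanging from a Teflon chip, start instead with 13 µL of plain 25 mM TEAB at 90 °C for 40 minutes, as DDM can destabilise these drops and cost identifications. That varies between labs, so check matched samples with and without it.

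If a few samples account for most gaps, look at collection and tissue quality. Scattered poor samples suggest lost cuts or drying, so check under the microscope that the pieces arrived. Clustering by donor suggests fixation time or post-mortem delay. Also, cut only profiles with a visible nucleus, because TDP-43, FUS and many hnRNPs are normally mostly nuclear.

The cheapest thing to try today is a new search. Turn on match between runs in DIA-NN if it is off, and check that you have no unnecessary variable modifications. Then add a few richer ventral horn runs, acquired on the same gradient, to build an empirical library, with blanks to check for false matches.

For the next experiment, use one control donor and compare 20 and 60 cells, each with your current and the hotter extraction, in triplicate. That separates input from recovery. If the key proteins remain patchy, move to targeted PRM with two or three peptides each.

For the existing data, test proteins seen in about 70% of at least one group, with donors as your replicates. Avoid filling the gaps with low values, which can create convincing but false disease differences.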